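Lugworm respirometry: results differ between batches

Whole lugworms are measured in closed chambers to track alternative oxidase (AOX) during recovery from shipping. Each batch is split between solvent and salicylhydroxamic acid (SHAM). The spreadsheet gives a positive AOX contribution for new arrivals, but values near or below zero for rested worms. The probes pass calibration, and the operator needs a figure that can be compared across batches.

**Likely cause:** Solvent minus SHAM is valid only if other oxygen use is unaffected. Either SHAM or cyanide (KCN) alone can stimulate rested animals, sometimes twofold or more at millimolar doses. Stressed animals may show no change or a fall, so even the positive values are unreliable.

**Check:** Stimulation has not been found everywhere. Test a dose series on your worms, with and without KCN. If catalase suppresses a SHAM-induced rise, peroxide is implicated. Clean blanks cannot exclude reactions that need tissue.

**Remedy:**

1. Select the lowest SHAM dose that maximally inhibits cyanide-resistant respiration.
2. Divide each batch among solvent, SHAM, KCN and both, using about ten worms per treatment and corresponding blanks.
3. Hold solvent concentration, pH and exposure time constant.
4. Compare batches using mass-adjusted rate(KCN) − rate(KCN + SHAM).
5. Record the combined-drug rate as residual, and replace the pathway percentages with signed changes from solvent.

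**Interpretation:** The difference in step 4 is apparent AOX capacity. It still depends on SHAM's specificity and does not show how much AOX an untreated worm uses.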